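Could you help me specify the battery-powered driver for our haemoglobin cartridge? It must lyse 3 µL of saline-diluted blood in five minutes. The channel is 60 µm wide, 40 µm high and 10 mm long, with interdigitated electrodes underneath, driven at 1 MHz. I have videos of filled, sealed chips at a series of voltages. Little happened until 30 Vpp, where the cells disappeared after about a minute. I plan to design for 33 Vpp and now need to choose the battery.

Remeasure the voltage before sizing anything. In a sealed chip, negative dielectrophoresis shelters cells at the weak-field electrode centres, so their slow disappearance may have been thermal. Your working cartridge will sweep them across the strong-field edges and may need considerably less voltage.

1. Pump at your intended 36 µL/hr. Dividing by the cross-section gives about 4.2 mm/s, with a 2.4 second transit.
2. Once intact cells exit steadily, apply a high setting and film both ends. After several transits, cells should still enter, with none leaving or collecting inside.
3. Switch off, confirm their return, and cool the chip. Descend in 1 V steps until survivors appear. Keep runs brief, rejecting any whose outlet nears 50 °C.
4. Repeat across your pump's speed tolerance, verifying with effluent counts.
5. Specify the driver slightly above the threshold at the fastest speed. Measure its power draw there, and multiply by run time and tests per charge to get the battery energy.

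Heating scales roughly with voltage squared, so an inflated specification is costly. Also verify that the cartridge stays cool enough for the full five minutes.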